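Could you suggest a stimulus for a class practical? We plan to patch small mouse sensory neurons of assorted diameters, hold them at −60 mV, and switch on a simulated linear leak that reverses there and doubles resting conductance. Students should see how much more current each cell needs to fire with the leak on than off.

The assorted sizes won't matter, since each cell is its own control. I did pause over judging by one spike, because an easily satisfied test can conceal lost capacity. Mice with a blunted appetite receptor, for instance, respond normally to a generous dose of its activator. After prolonged depolarization, sensory neurons can likewise pass a square-step test while failing slow ramps, probably because steps outrun sodium channel inactivation.

That requires a loss to which steps are insensitive. Your leak leaves the sodium channels intact and, by Ohm's law, raises the current needed to reach threshold, which is exactly what steps measure.

Use ordinary 1 s square pulses in 10 pA increments. Stop at the first spike, and compare that current with the leak on and off.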